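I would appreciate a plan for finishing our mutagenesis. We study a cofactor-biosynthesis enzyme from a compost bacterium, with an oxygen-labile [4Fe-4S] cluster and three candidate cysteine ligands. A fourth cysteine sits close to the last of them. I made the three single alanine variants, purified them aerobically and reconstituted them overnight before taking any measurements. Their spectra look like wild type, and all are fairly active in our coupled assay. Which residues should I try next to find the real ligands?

A reconstituted sample shows what a site can hold when iron and sulfide are plentiful, and two cysteines can sometimes be enough. Losing a real ligand may leave an almost unchanged spectrum and around two-thirds of the activity, probably because reconstitution fills the weakened site. Your three candidates are therefore still plausible.

The most useful thing you can do is repeat the purifications and scan each protein as soon as it elutes. Keep air exposure the same throughout. Work out A410/A280 for each variant and divide by the wild-type value. A ratio near one-half that approaches one after reconstitution would reveal the defect your current measurements miss.

Meanwhile, build all three pairwise doubles and the triple, and take the same early spectra. Put the whole set through one reconstitution procedure, desalt, and scan again at the same concentration. Treat the triple as the prospective negative control and as your measure of nonspecific absorbance. If these are the ligands, you should see increasing losses as you remove more of them, with almost no activity in the triple.

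Before comparing rates, titrate enzyme and time, because your coupled assay could be compressing the differences. Then use equal protein amounts, a common axis and enough replicates to distinguish 70% from 100%. Add extra variant only if the pilot barely registers.

Replace that fourth cysteine too, both alone and with its neighbor. If the pair is much worse than the singles would predict, it may be filling in for the missing ligand. A small further drop argues against that.

Finally, verify that the multiple variants are folded, and establish cluster type with EPR and iron and sulfide analysis. The precedent for this behavior is thin, so let these comparisons decide, and do not take activity after reconstitution as proof that a variant works in the bacterium.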